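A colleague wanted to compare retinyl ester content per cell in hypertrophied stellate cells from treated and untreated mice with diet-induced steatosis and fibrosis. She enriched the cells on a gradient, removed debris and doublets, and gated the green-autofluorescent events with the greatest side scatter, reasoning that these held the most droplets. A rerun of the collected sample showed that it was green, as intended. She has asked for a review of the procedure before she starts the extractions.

The gate should be changed before these samples are used. Green events with the highest side scatter mostly leave the sorter opaque, with fluorescence throughout the cytoplasm and no distinct droplets. They pass a fluorescence rerun, so her check cannot show that the extract would represent intact cells.

She should repeat the sort with a side-scatter ceiling. Plotting linear side scatter, ideally from the 561 nm laser, against logarithmic green fluorescence spreads out bands that a logarithmic scatter axis compresses. She should test-sort the medium and high bands, score 100–200 cells from each by phase contrast and fluorescence, and place the ceiling where opaque cells begin to dominate. The medium band is the one to collect and extract that day.

Even there, only about half the cells will be intact. She should record that fraction for every preparation, because differences in it could be mistaken for a treatment effect. The boundary rests on one diet model and one sorter, and whether opaque cells are dead or damaged by sorting remains unproven.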